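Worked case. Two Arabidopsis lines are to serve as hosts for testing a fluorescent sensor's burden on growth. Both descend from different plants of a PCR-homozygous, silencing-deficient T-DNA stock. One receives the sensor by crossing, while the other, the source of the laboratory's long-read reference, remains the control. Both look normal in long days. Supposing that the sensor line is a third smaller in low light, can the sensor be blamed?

The control and the test line are assumed to match because they have a common source and pass the same identity check. Yet taking one individual from a source also takes its undetected peculiarities, which then become confounded with whatever is done to its descendants.

In this case, the identity check is insertion PCR and the treatment is the sensor. A growth-reducing duplication beside the host's T-DNA, present only in the sensor line, would inflate the apparent burden, and a harmless tool might be abandoned. The result would establish only that the lines differ.

Descendants of one homozygous stock can differ by a large rearrangement adjoining the insertion, despite identical bands and normal routine growth. Mixed parental seed is the probable explanation, though the evidence is limited to one locus. The control's sequence therefore leaves the sensor line unverified.

Obtain long reads from the tested generation of both lines, assemble each host locus, and inspect several hundred kilobases on both sides for depth at 1.5 or 2 times the genome median. Grow the parental stock in low light too, scoring individuals for distinct size classes. If a variant is found, use breakpoint PCR on segregating progeny to learn whether small size follows it or the sensor.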